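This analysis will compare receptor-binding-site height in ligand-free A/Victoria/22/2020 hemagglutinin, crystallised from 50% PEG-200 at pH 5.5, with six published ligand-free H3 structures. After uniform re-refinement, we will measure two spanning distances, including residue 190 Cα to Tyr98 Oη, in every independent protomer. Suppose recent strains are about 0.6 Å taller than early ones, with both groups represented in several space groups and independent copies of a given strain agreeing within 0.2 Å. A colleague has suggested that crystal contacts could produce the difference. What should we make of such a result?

Let's imagine that the 0.6 Å turns out to be wrong despite all that agreement, and ask how it could have happened. Crystal contacts are a fair candidate, because the receptor-binding site is exposed and a neighbour can nudge the 190 helix or the adjacent loops by a few tenths of an ångström. Protomers within one crystal could share similar contacts, and re-refinement would faithfully preserve the distortion.

But what would packing have to do here? It would have to open the recent sites, or close the early ones, consistently across several different lattices. It would also have to act almost equally on independent copies with different neighbours. Those copies give us a direct gauge of packing and coordinate error together, and they agree within 0.2 Å, a third of the difference. Contacts probably contribute scatter, but they are very unlikely to produce this separation.

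What could those comparisons miss? We would need something shared by every copy in a crystal, such as the mother liquor. Our 50% PEG-200 could dehydrate the crystal or put a PEG fragment in the nominally empty site, and pH 5.5 is near the range that triggers fusion. We can inspect the pocket density and confirm that the trimer is prefusion. However, acid mainly rearranges the stem and separates the heads, leaving their fold largely intact. These conditions also belong to our one structure. To explain the whole pattern, similar conditions would have to track strain age through the published structures too, which is unlikely and easily checked from their records.

We should therefore read the result as a real, modest increase in binding-site height in the recent strains, most likely arising from their sequence changes. We can report about 0.6 Å, show the values by strain and space group, and point our colleague to the agreement across packing environments. Any effect on receptor binding would need its own measurement.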